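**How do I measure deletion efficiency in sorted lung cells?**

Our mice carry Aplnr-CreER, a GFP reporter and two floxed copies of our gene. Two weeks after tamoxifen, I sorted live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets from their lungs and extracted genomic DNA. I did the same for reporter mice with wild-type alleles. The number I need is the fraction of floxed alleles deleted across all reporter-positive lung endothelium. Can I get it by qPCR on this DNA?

**Best answer**

Samples like yours arise when tamoxifen activates CreER in Aplnr-expressing cells and permanently switches on GFP. In the lung, these are mostly general capillary (gCap) cells, with a few percent in arteries and veins. Your floxed gene recombines in a separate event, so a green cell may still carry intact copies.

The arterial and venous cells cause trouble when a result from the whole tube is attributed specifically to gCap cells. Some share capillary markers such as Gpihbp1, and the purity of the sort is unmeasured, so such a claim can require extra, validated gates.

You are asking about all reporter-positive endothelium, however. A green venular cell belongs to that population, and removing it would change what you measure. Go ahead with the DNA you have.

1. Design one assay inside the floxed segment and another at an unaffected autosomal reference locus.
2. Run a dilution series to confirm that both amplify with close to 100% efficiency.
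3. Run each mouse in triplicate with similar DNA input, and include no-template controls.
4. Average the replicates and calculate ΔCt = Ct(target) − Ct(reference) for each animal.
5. Subtract the mean ΔCt of the wild-type mice to obtain ΔΔCt.
6. Calculate the deleted fraction as 1 − 2^(−ΔΔCt). A delay of one cycle corresponds to 50% deletion, and two cycles to 75%.
7. Report each mouse's value along with the group mean and spread.

Describe the result as allele deletion in GFP⁺ Aplnr-lineage lung endothelium. The assay counts alleles, so it will not tell you exactly how many cells have lost both copies.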